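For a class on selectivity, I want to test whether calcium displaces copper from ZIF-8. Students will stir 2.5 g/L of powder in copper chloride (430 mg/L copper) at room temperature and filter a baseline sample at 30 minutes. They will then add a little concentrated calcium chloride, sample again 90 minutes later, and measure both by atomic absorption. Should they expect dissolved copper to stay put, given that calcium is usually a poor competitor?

Best answer: This is a before-and-after comparison whose baseline comes from a material that may still be evolving. A solid that rearranges in a liquid can unload some of its cargo with no outside help, and whatever was added in the meantime gets the blame.

Your calcium goes in just when ZIF-8 may be starting to do that. Students could watch dissolved copper double or more and conclude that calcium displaces it, even if calcium does nothing.

Left alone under conditions like yours, ZIF-8 can capture copper rapidly and then release enough to put its uptake 20–25% below the 30-minute value, levelling out after about an hour and a quarter. Probably the copper is only weakly held and the framework collapses. Not all labs get the same behaviour, so rehearse with your own batch.

Run it without calcium, filtering samples at 10, 20, 30, 45, 60, 75, 90 and 120 minutes, with 6- and 24-hour samples to confirm where it settles. Start the class suspensions early enough that the baseline lies on that plateau. Give each group a second flask that receives an equal volume of water instead of calcium solution, sample both flasks at the same times, and attribute only the difference between them to the added salt.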